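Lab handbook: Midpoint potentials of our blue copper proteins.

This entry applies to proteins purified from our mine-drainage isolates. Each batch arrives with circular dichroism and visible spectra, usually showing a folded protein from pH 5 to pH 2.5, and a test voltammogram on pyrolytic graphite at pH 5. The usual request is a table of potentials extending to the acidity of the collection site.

These data arise when a thin layer of protein exchanges electrons with the graphite as we sweep the potential in successive buffers. Averaging the two peak potentials gives the midpoint. Every value therefore describes protein touching a surface, where acid can cause lasting inactivation even at the protein's native pH. Simply carrying one film through all the buffers risks losing it partway.

1. **Complete essential work at pH 5.** You may be unable to return to a working film.
2. **Lower the pH in small increments, making a new film for each.** This keeps damage from accumulating between points.
3. **Bring every film back to pH 5.** Divide its closing peak area by its opening area, subtracting baselines from both. This is the key measurement, because it separates reversible pH responses from permanent loss.
4. **Give a control film the same exchanges at pH 5.** Handling also removes protein. The working range ends where recovery becomes clearly worse than the control's.
5. **Reject collapsed waves and unrecovered films.** The remnant may not represent native protein.
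6. **Investigate the failing pH.** Repeat both solution spectra to check the fold and copper site. Repeat the voltammetry under dialysis membrane to stop escape, and with 200 mM NaCl to test for reversible charge effects. Continued loss with intact spectra points to the surface.
7. **Obtain surface infrared spectra.** A retained but displaced amide I band suggests bound, altered protein. Weigh it against electroactivity, because orientation can move bands too.
8. **For lower pH, try a surface-tolerant redox partner.** Preincubate equimolar amounts, trap both under the membrane and scan near 2 mV/s, since fast scans can outrun mediation. Check specificity with each protein alone, a non-partner and a redox-inactive variant. Keep the mediated peak out of the midpoint table, as kinetics affects its position.

Record the limit separately for every protein and surface. Some pairings tolerate acid well, and the distortion explanation rests on limited, indirect evidence.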